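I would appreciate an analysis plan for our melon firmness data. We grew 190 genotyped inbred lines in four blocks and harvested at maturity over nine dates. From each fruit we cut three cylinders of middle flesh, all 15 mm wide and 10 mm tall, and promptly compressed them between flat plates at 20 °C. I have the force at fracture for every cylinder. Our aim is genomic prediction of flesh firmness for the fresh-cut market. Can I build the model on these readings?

Yes, use the readings as planned. Compression becomes a concern when an intact fruit is pressed without damage, because skin and fruit size may then blur inherited differences in the flesh. That is when separate hand ratings of skin and flesh deserve priority. Your specimens contain only flesh, share the same dimensions and were loaded until they broke, so neither rind nor fruit size contributes mechanically to the force.

Average the cylinders within each fruit and the fruits within each plot and date, so that subsamples do not pose as independent replicates. Fit line as a fixed effect and harvest date as a random effect, and use likelihood ratio tests to see whether date and block belong in the model. Feed the adjusted line means into your genomic model with replication weights.

Refit with line random to obtain the line variance Vg and plot-level residual variance Ve, and report H² = Vg/(Vg + Ve/4). Finally, withhold a random fifth of the lines about 100 times, and average the correlation between their predictions and their adjusted means.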